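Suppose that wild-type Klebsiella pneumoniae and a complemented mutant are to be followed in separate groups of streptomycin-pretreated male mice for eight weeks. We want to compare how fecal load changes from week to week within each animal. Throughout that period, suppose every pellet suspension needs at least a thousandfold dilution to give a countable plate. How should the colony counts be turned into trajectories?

Begin with the route from pellet to plate. A pellet of mass m grams with a load of L CFU per gram contains Lm CFU. Homogenizing it to a total volume of V milliliters gives Lm/V CFU per milliliter. After a D-fold dilution, spreading v milliliters gives an expected colony count of Lmv/(VD).

For an observed count C, the estimate is therefore L = CVD/(mv). Setting C and D to one gives the nominal detection limit, V/(mv).

Nothing in this calculation describes bacteria that stay inside the mouse. That matters when plates are blank and the conclusion concerns clearance or internal rescue. In this model, gut carriage can continue for two to three months after fecal detection ends, so those questions require plating separate gut segments at necropsy.

Here, the estimate divided by the detection limit is C × D. Since D is at least a thousand and every plate is countable, all observations lie far above the limit. There is no negative result to misread, and the quantity wanted is fecal load itself. Killing the animals along the way would only cut their trajectories short.

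The ordinary procedure follows.

1. Collect and weigh a fresh pellet from each identified mouse every week, at a consistent time of day.
2. Homogenize it to a known volume, make tenfold dilutions and spread a fixed volume on selective agar.
3. Choose a plate with about 30 to 300 colonies and calculate L.
4. Take the base-ten logarithm, so that equal fold changes become equal distances.
5. Subtract each mouse's previous log load from its current one to obtain its weekly change.
6. Compare strains with an analysis that accounts for repeated measurements and shared cages.

Use serial fecal culture for all eight weeks, and report the curves as fecal loads over time.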